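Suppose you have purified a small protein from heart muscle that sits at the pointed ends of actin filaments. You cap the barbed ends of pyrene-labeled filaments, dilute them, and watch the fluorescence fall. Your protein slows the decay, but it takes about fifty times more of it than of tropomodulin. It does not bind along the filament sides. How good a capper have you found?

You cannot tell yet, because you have only watched subunits leave. Blocking their arrival can take a hundredfold less protein, enough to reverse your ranking. That gap is known from just one protein family, so test yours. Incubate barbed-end-capped seeds with low nanomolar through micromolar protein, add 2 µM pyrene-labeled actin, and divide each initial slope by the slope without your protein. Fit r = 1 − A·c/(K + c), with c the concentration and A the maximal inhibition. Repeat with tropomodulin. This K is your apparent dissociation constant, while your earlier midpoint describes protection against loss.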